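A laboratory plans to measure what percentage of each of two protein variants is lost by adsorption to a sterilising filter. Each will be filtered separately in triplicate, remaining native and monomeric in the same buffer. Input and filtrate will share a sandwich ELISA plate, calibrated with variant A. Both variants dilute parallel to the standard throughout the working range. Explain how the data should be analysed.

Model answer. One calibrator is serving two forms, and an assay proven on one may underreport the other. Likewise, a lineage PCR can miss Listeria isolates that belong to the clone but lack its marker gene. Sandwich ELISA can misstate a variant's concentration about fourfold despite similar antibody affinities, possibly through a change induced by capture.

To distort a percentage loss, however, the bias must differ between input and filtrate. Here each variant is compared with itself, and parallelism means that its response factor is constant. The factor cancels, even if B's absolute concentrations are wrong.

Use the shared curve. Calculate loss as 100 × (1 − filtrate/input) for each filtration, and report each variant's mean and spread.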